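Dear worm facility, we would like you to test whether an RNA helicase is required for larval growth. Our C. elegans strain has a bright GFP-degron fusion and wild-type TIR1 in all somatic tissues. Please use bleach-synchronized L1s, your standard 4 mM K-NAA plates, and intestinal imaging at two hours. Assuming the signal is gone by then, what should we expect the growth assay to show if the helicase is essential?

Thank you for the request. You are asking us to forecast a whole animal's fate from an early view of one tissue under one treatment. Such forecasts are weak, because growth may depend on other cells, or on amounts of protein too small to see.

Even with an essential helicase and a dark intestine, you might get early arrest, later arrest, or a plate of adults. The last is the troublesome outcome, since it would invite you to call the helicase unnecessary. A protein can give no arrest on K-NAA yet stop most larvae on IAA, while for another K-NAA is the harsher of the two. The explanation is unknown, and rapid GFP loss doesn't identify the auxin with the stronger phenotype, so we can't predict which way yours will go.

We suggest amending the order to test each auxin separately at 4 mM, with plain medium as the K-NAA control and 1% ethanol to match IAA from our 400 mM stock. Please send the TIR1-only parent for the same four conditions. We will stage at least 100 animals on each daily for four days, image several tissues, and examine the gonads of any adults. If arrest repeats on either auxin and the controls are healthy, you can report a requirement, whatever the other shows. We would report a negative only with normal development and confirmed depletion on both.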